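When does no response mean no sensitivity? Embryonic neurons grown on stripes of a guidance protein can ignore a dose that repels their neighbours, probably because it triggers too little signalling. Give them five times as much, and they gather on the stripes.

Similarly, a stain that reveals the protein LRRK2 in human immune cells can leave normal mouse cells looking like cells without the gene, probably because mice make less. Both tests were set for an easier target.

Now to your proposal.

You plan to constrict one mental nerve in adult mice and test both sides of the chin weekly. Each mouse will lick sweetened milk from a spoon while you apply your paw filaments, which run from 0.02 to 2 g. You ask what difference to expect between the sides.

Your range, too, was chosen elsewhere, and anything needing more than a test supplies registers as nothing. If feeding mice tolerate over 2 g, both sides will score the maximum, concealing any difference. Unlike the stain, your stimulus is easily strengthened.

My suspicion comes from rats trained to rear and eat from the fingers. Their chin thresholds average 16–32 g, requiring filaments up to 40 g instead of the paw's 15 g. Don't copy those forces into mice. Pilot gradually stronger filaments until three baselines fall inside your range. The rat's uninjured threshold can also double after constriction, mimicking hypersensitivity opposite it, so compare each side with its own baseline and with shams.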